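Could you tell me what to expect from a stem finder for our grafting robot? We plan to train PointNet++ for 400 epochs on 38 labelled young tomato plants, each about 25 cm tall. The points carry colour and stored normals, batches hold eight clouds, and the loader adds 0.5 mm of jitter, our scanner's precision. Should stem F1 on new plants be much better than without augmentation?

You will be showing a flexible model the same few examples hundreds of times, with almost nothing changed between showings. A model in that position can probably succeed by remembering where everything sits, and has little reason to learn cues that carry over to new examples.

Your jitter is 0.2% of plant height, so every stem stays practically where it was, and colour and normals may go underused. Expect about the same F1 as with no jitter, which could wrongly persuade you that the robot needs better cameras.

On small tomato sets like yours, the useful noise is far beyond anything a scanner produces. A standard deviation of 4-11% of height, or roughly 10-28 mm for you, wrecks the visible organ shapes yet can add about 15 points of stem F1 to a badly overfitted network. The evidence is narrow, so find your own value. Scale plants to unit height, disable noise clipping, and try σ = 0, 0.02, 0.04, 0.08 and 0.12, drawing fresh Gaussian noise for every coordinate at each training load. Leave colours, normals, labels and evaluation clouds alone. Average several seeds, go higher if validation stem F1 is still rising, and choose a value on the plateau.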